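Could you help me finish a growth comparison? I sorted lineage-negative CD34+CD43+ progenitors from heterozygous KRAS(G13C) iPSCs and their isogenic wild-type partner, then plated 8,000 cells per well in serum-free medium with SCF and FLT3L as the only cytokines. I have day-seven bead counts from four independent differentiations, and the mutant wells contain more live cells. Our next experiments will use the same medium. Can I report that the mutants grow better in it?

Your medium contains no IL-3. With IL-3, these mutants can yield fewer cells than wild type, but neither your cultures nor your claim involves it, so the usual comparison is right.

Calculate cells per well as viable events × beads added / bead events. Divide mutant by wild-type yield within each differentiation, and report the ratios and their spread. Results vary between laboratories, so check that your four differentiations agree. If the ratios are consistently above one, report a mutant growth advantage in SCF plus FLT3L.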